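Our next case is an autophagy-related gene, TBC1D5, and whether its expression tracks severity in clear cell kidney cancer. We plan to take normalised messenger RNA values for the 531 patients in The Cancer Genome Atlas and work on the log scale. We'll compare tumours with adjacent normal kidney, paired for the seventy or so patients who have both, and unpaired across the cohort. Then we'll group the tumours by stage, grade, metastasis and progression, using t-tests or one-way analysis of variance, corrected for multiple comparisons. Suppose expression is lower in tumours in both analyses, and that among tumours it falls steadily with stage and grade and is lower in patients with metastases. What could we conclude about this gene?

We have two findings to interpret. The paired comparison shows that the reduction occurs within individual patients, and the unpaired comparison shows that it extends across the cohort. We might wonder whether kidney beside a tumour is a steady baseline, since its expression could itself shift with disease severity. However, the stage, grade and metastasis comparisons are made among tumours alone, so the normal samples never enter them. For the baseline to create the tumour-versus-normal difference, neighbouring kidney would have to raise TBC1D5 above healthy levels while the tumours stayed unchanged, yet we see expression falling within the tumours themselves as disease advances. A modest shift in adjacent tissue could alter the size of the gap, but is unlikely to change its direction.

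We can therefore conclude that TBC1D5 messenger RNA is reduced in clear cell kidney cancer, and that lower expression is associated with higher stage, higher grade and metastasis. Its expression tracks severity, making it a candidate marker of aggressive disease and worth testing functionally as a tumour suppressor.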